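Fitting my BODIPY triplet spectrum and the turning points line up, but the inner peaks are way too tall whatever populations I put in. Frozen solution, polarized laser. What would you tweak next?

I'd add photoselection to the model. A polarized laser preferentially excites molecules whose transition dipoles lie along its electric field, changing peak heights without moving the turning points. Populations alone generally can't reproduce that.

In EasySpin 6, set Exp.lightBeam to match your geometry and Sys.tdm to the dipole direction. For BODIPY's main visible band, that is the long axis of the core. Hold D and E fixed, try the dipole along each zero-field axis, and refit the populations, with Exp.lightScatter allowing for depolarization in the glass.

The quickest experimental check is to use a half-wave plate to record with the polarization parallel and perpendicular to the field, at equal pulse energy. A shape change confirms photoselection. Adding the parallel spectrum to twice the perpendicular one gives an isotropic spectrum for fitting populations, as does measuring at 54.7°. Keep the pulse energy low to avoid saturating the excitation.

If polarization makes no difference, try these in order:

- Integrate an early, narrow window, about 100 ns just after the rise, since anisotropic relaxation reshapes later spectra.
- Fit D and E strain, because a single linewidth can misrepresent relative heights.
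- Drop the microwave power by 10 dB to check for nutation or saturation effects. If you use echo detection, also vary the pulse spacing, since nuclear modulation can distort intensities.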